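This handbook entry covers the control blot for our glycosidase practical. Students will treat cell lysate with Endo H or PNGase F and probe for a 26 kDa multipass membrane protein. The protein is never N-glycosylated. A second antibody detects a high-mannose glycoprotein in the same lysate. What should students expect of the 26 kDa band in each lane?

Expect the band at the same height in the untreated lane and both digests.

The two enzymes can give slightly different positions when they cut a glycan from a small membrane protein, an effect known from limited evidence on fly rhodopsin. The GlcNAc left by Endo H is the likely reason, though PNGase F's conversion of the glycosylated asparagine to aspartate may explain it instead. Both require an N-glycan. This protein never had one, so the ordinary procedure applies.

1. Denature one batch of lysate and divide it into three equal portions. A shared starting sample keeps extraction differences out of the comparison.

2. Add the appropriate reaction buffers, including nonionic detergent for the PNGase F portion. SDS from the denaturation step would otherwise inhibit that enzyme.

3. Add Endo H to one tube, PNGase F to another and water to the third. Incubate them together, so that any change caused by handling also appears in the untreated sample.

4. Stop the reactions and match the final buffers. Unequal salt or detergent can distort migration.

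5. Load equal amounts in neighboring lanes, then run the gel and transfer. Heights are easiest to compare side by side. A lane of mixed digests is unnecessary because there are no distinct products of this protein to resolve.

6. Probe for the high-mannose glycoprotein. It should move down with each enzyme, confirming activity that an unchanged band cannot demonstrate.

7. Probe for the 26 kDa protein. If its bands look uneven, check the loading, the buffers and the straightness of the run, since N-glycan removal cannot be responsible.

When the glycoprotein shifts and the 26 kDa band stays put, accept the control and proceed with the practical.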